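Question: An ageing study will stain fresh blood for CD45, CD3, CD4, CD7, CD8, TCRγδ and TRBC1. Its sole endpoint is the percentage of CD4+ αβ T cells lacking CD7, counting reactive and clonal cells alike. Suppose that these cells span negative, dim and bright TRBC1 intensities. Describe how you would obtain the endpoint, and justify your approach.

Model answer: The panel stains one of two alternative receptor isoforms, so intermediate signals are ambiguous. Indeed, TRBC1 used alone can produce spurious dim subsets in benign blood, for unknown reasons. These cause false diagnoses when someone takes their appearance as evidence of a clone.

That error requires an inference about clonality, and this endpoint makes none. A CD7-negative cell belongs in the numerator wherever it falls on the TRBC1 axis. The artefact may be present without changing the count.

Ordinary gating is therefore correct. Select single lymphocytes, then CD3+, TCRγδ-negative, CD4+ cells of every TRBC1 intensity, and report the percentage lacking CD7. No further stain is needed.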